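Practical experience shows that a "non-targeting" control dsRNA, such as one against LacZ, can itself lower reporter expression. This matters when you counter-screen RNAi hits to remove those that merely reduce transgene expression. The usual approach keeps hits whose reporter signal matches the control. If the control is already low, a matching hit is equally far below untreated cells, so the filter can pass the very artefacts it should remove. "Same as control" need not mean "no effect".

One possible cause is off-target silencing of a single host gene through a short sequence match. A general effect of dsRNA dose or treatment stress also remains possible, and would need a different remedy.

Unless your control is already validated in this assay, compare it with untreated cells, buffer-only cells and an unrelated, identically prepared dsRNA without predicted off-targets. Use one plate, the screening dose and identical induction. Measure percent positive and per-cell intensity in three independent runs. If both dsRNAs match untreated cells well within your tolerance, keep your control. If only yours is low, replace it. If both are similarly low, keep a dose-matched baseline and try less dsRNA, or review handling if buffer alone also lowers the signal.

A drop confined to your control points to that reagent, but does not prove an off-target mechanism. Choose a replacement with no predicted 19-nucleotide matches to host transcripts, such as the unrelated dsRNA that passed your check. Then retest retained hits against it in both the reporter and phenotype assays. Replacing the control and retesting has been used in practice, though without a side-by-side comparison showing that it removes the bias. When both dsRNAs are low, avoid simply rescaling to untreated cells, because that could discard real hits for a drop that any dsRNA would cause.

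The problem is known in cultured Drosophila cells given a fairly high dsRNA dose, about 100 nM, with an inducible EGFP reporter scored as percent positive. How large or common the drop is remains uncertain, and other systems cannot be assumed safe.

Normalising to your usual control is fine for ranking dsRNAs on one plate, or for rejecting hits that fall far below it. Before concluding that a hit leaves expression unchanged, check the control against both untreated cells and an independent control.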